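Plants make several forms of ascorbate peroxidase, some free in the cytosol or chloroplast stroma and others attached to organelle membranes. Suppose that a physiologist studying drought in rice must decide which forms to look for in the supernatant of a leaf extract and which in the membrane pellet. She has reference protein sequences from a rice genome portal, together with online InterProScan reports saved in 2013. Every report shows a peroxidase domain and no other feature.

Assigning every form to the supernatant would misplace any that are anchored. At that date, the service could silently omit transmembrane predictions for sequences identical to UniProt entries, apparently owing to a licensing restriction. Reference proteins often match UniProt wherever they were downloaded, so these negatives are undetermined. Run TMHMM directly on each complete sequence. Alternatively, force recalculation by making one conservative substitution in a working copy, away from the ends, hydrophobic stretches and catalytic motifs. An absent helix supports solubility only when the predictor is known to have run.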